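Dear colleague,

A polymer chemist would expect spare crosslinker to be harmless, since heating can remove it. With 1,3-diaminopropane, though, the overfed material still softens at a lower temperature. Probably the half-attached molecules close into stable rings, using up sites that should have connected chains.

Bacterial geneticists can be caught out too. They add extra donor cells to transfer an editing plasmid, and may recover fewer edited recipients, because repeated mating kills cells that lack a protective gene. Both supply something necessary so liberally that the yield drops.

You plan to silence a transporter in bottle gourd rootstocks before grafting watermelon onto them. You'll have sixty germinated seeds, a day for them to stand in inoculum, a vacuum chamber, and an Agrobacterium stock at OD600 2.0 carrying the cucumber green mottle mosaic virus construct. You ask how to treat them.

Think of your stock as the linker or donors, and your seeds as what receives them. Being liberal would cost you most of your silenced rootstocks. We don't know why this happens in seeds, so we can't protect them as geneticists can their recipients.

We do know, from modest evidence, that a long soak works best near 0.4 in bottle gourd. Even the usual leaf density of 1.0 silences only about a quarter. Make 20 mL of stock up to 100 mL with 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Soak for one day and sow, leaving the vacuum off, then confirm knockdown by RT-qPCR at grafting age.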